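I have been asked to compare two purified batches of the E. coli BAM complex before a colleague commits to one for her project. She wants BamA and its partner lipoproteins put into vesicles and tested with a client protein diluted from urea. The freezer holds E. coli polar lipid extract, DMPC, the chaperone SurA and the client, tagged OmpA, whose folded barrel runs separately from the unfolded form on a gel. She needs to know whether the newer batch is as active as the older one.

A hasty result would credit BAM with every folded band, although some OmpA can fold into lipid unaided. I need a bilayer that keeps that background low, and polar extract is the usual choice.

Is there a reason to distrust it here? There would be if the client were CdiA. That protein appears to dock on BamA and insert itself without using BamA's gating action, so a lipid that supports barrel folding can leave it entirely uncleaved. For that job I would start with DMPC. But my client is OmpA, and I am measuring the very folding activity that extract is known to support. The precedent applies, so I will use extract.

1. I will mix each batch of complex, in dodecyl maltoside, with sonicated extract at the same ratio of lipid to protein. A third tube gets detergent buffer alone, to make empty vesicles.
2. After five minutes on ice, I will dilute each mixture more than thirtyfold with detergent-free buffer and chill it for 30 minutes.
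3. I will pellet the vesicles at about 250,000 × g for two hours, resuspend them, and check on a gel that both preparations contain similar amounts of BamA.
4. I will dilute OmpA from urea into buffer containing SurA, then add the vesicles, keeping temperature and residual urea the same throughout.
5. At intervals I will take samples into SDS buffer and run them unboiled. A boiled portion will identify the unfolded band.
6. From the blot I will calculate folded/(folded + unfolded), and subtract the empty-vesicle value at each time.

I will compare the early rates, because two batches of different activity can reach the same plateau. If their rates agree within the scatter of repeat reconstitutions, she can use the newer batch. Nothing here calls for a change of lipid.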